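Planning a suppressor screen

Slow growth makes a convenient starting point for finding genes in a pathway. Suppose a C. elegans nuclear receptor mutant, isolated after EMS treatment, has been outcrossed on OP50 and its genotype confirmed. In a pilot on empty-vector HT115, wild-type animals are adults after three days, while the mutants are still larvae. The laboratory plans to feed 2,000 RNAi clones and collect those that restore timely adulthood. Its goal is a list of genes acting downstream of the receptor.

A screen recovers suppressors of whatever causes the phenotype, so first establish that the receptor causes this one. A second mutation can pass unnoticed through crosses on OP50 and become severe on HT115 without RNAi. The *chca-1* copper importer mutation in strain RB2355 behaves this way, roughly doubling development time. Screening such a strain could yield reproducible modifiers of copper deficiency that have nothing to do with the intended gene. The frequency of such cases is unknown, and each stock needs its own test.

1. Obtain an independent, comparable allele, ideally by CRISPR in the laboratory's wild type. This is the decisive control because it does not share the mutagenized background.
2. Derive several homozygous outcrossed lines of the original allele, along with siblings lacking it. Crossing alone is insufficient: retention of a second mutation is (1 − r)^n for recombination fraction r and n selected meioses, or 74% at 5 cM after six.
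3. Grow all of these, the starting stock and wild type from bleached eggs on both OP50 and pure empty-vector HT115. A lawn containing only 1% OP50 can soften the defect and mislead the comparison.
4. Measure time to mid-L4 in three replicates of over 50 animals, allowing five days or more.

If both alleles are slow and a receptor transgene rescues them, the delay is real receptor biology, even if it depends on diet. Choose a scoring time, judge each clone against the same genotype on empty vector, and confirm suppressors in the independent allele.

If the independent allele or some original-allele homozygotes grow normally, or siblings lacking the allele are slow, suspect a separate cause. Rescue by 10 µM copper chloride would suggest copper deficiency, although identifying the gene requires mapping, sequencing and transgenic rescue. The screen then needs a validated line and a different readout before it can reveal anything about the receptor.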